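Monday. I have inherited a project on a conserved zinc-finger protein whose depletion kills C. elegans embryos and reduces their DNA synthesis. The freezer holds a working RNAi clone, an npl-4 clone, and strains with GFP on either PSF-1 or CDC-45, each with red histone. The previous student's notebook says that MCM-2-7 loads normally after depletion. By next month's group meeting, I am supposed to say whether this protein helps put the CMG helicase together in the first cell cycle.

Most people would reach for the npl-4 clone, block unloading, and see whether PSF-1 disappears from mitotic chromosomes. Suppose it did. I still could not claim an assembly role, because removing the activator SLD-2 does that too. Perhaps inactive CMG is less stable, though that is unproven. I need to see whether GINS arrives in the first place.

The embryo makes this possible. Replication begins while the chromosomes are still condensed from meiosis, and unwinding loosens them. A failure at either step keeps them compact, so bound PSF-1 should show above the soluble pool.

First, I will deplete my protein alone. I also need untreated worms, cdc-45 RNAi as my reference for no assembly, and the mcm-10 deletion as my reference for late activation.

Second, I will locate the female pronucleus by the polar body and record from the end of meiosis II until decondensation. This is the part to practise, since an embryo with migrating pronuclei is already too old.

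Third, I will time decondensation and divide chromosomal PSF-1 intensity by nucleoplasmic intensity, taking my cutoffs from those references.

Fourth comes the call. Slow decondensation with no PSF-1 enrichment means failed assembly, assuming the licensing result holds and nuclear PSF-1 is normal. Slow decondensation with lasting PSF-1 suggests failed activation, and I would then look for CDC-45 using the other strain.

Fifth, I would challenge an activation call. A strong block should leave TIM-1 off the condensed chromosomes and give few RPA foci, unlike forks stalled by rnr-1 RNAi. Early EdU incorporation should fall, although that fits either defect. I would also ask whether my protein needs CDC-45 or GINS to bind chromatin, as known activators do.

For the meeting, I must remember that seeing nothing could mean weak RNAi or redundancy, and that an assembly defect would hide any second job in activation.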